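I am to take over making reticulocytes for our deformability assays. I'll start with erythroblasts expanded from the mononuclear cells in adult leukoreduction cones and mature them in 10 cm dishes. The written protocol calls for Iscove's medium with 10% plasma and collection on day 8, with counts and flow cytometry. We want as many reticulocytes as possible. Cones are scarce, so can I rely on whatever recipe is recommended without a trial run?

My biggest gain will come from replacing Iscove's with human plasma-like medium (HPLM). For these cells in dishes, I can rely on more cells and about double the day 8 enucleation, from around a quarter to over half. Fiddling only with supplements would miss that.

I can also trust the recipe, which is HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, refreshed on days 3 and 6. Serum and transferrin stay in, EPO can stop after the first three days, and insulin and heparin are unnecessary.

I can't assume an advantage at a later harvest, since Iscove's may or may not catch up. Nor does losing a nucleus prove that a cell deforms normally, so that needs its own check.

I needn't spend a cone on a separate trial. I'll put most of my first batch in HPLM and some in Iscove's, with matching supplements, density and feeds, then compare count times enucleated fraction per cell seeded. Once further donors confirm the gain, I'll rewrite the protocol for HPLM.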